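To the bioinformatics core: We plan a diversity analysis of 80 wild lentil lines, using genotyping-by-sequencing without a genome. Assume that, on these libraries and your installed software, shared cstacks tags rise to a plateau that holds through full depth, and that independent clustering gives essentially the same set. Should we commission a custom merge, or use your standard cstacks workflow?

Any step that matches records across samples can lose some unnoticed, because unmatched records simply look absent. With cstacks, this can remove most shared tags, especially in deep libraries, possibly because accumulated errors make loci seem repetitive.

For that to harm your analysis, there would have to be shared tags in the reads that cstacks fails to deliver. You would expect its yield to decline with depth, or another method to find many more. Under your assumptions, neither happens with the very libraries and software you will use. A custom merge would have little to recover, so use the standard cstacks workflow with your usual settings.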